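Counting viral reads of 21 to 23 nucleotides is meant to measure the small interfering RNAs that cells make against a virus. With LCMV, I read, the count also catches fragments that probably come from viral messenger RNA ends, so it runs high. What I take from this is that a size bin accepts anything that fits, whatever I label it.

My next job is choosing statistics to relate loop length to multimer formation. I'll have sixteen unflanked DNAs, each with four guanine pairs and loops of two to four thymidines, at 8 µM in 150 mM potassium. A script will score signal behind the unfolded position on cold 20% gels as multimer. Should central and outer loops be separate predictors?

My response variable is also a bin, so it will absorb any stranger with the right mobility. Multimers correspond to the interfering RNAs, and anticlockwise chairs to the stray fragments. Those chairs seem to favour two-nucleotide central loops, so my model could report a change of fold as increased association.

The predictors must wait. Two-tetrad monomers can lag behind unfolded strands through loop topology alone, so each slow sample needs its own strand count. I'll call it monomer given eight imino peaks with several above 12.0 ppm, immediate exchange in D2O, and no melting hysteresis near 8 µM. Multimers at NMR's 400 µM may be negligible on my gels, so I'll dilute DNA and potassium tenfold, separately, to see which peaks gain. Slow bands without such evidence go into the script as unassigned.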